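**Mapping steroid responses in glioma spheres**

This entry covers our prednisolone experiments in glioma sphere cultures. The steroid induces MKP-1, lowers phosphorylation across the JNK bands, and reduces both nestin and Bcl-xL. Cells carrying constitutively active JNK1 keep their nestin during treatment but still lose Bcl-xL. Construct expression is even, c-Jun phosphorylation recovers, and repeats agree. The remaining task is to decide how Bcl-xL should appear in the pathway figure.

Knock down each JNK isoform separately and test MKP-1 before placing Bcl-xL outside the JNK pathway. The construct replaces only JNK1 activity, so a leading explanation is that Bcl-xL depends on a relative that remains inhibited. Recovery of nestin or of a shared substrate such as c-Jun cannot exclude this.

1. **Establish which isoforms are expressed and inhibited.** Include JNK3, which can occur in cells of neural origin. If only JNK1 is present or affected, no relative can explain the failed rescue.
2. **Apply two chemically distinct pan-JNK inhibitors without steroid.** Verify that they block JNK. If both lower Bcl-xL, the family is implicated, because they are less likely to share an off-target effect.
3. **Deplete the glucocorticoid receptor and MKP-1 in turn during treatment.** A smaller loss of Bcl-xL places it downstream of them. This alone does not identify JNK, because MKP-1 also inactivates p38 and ERK.
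4. **Silence each expressed isoform and blot both outputs side by side.** Give this step the most care, as it reveals which kinase does which job. Confirm that each reagent spares the other isoforms. If the work is divided, nestin will follow JNK1 and Bcl-xL will follow a relative. If single knockdowns do nothing, combine them to expose redundancy.
5. **Express the implicated isoform in active form with prednisolone present.** Knockdown shows that a kinase maintains Bcl-xL, while rescue tests whether its inhibition accounts for the steroid's effect.

Until these results are available, write only that JNK1 was insufficient to restore Bcl-xL, and leave JNK involvement open in the figure. If steps 2 through 4 agree, call the other isoform the likely mediator. Prefer a separate pathway if verified inhibition of all JNKs leaves Bcl-xL unchanged, or if restoring every relevant isoform fails. Evidence for particular isoform assignments is thin, so establish them in each line.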